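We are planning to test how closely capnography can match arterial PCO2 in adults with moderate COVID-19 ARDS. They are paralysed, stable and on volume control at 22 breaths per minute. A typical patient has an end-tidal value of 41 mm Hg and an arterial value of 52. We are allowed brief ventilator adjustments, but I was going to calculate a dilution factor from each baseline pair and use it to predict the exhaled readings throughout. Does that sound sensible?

The usual calculation treats 41/52 as a fixed dead-space dilution, and its flaw is that the ratio depends on how the breath is delivered. After a long pause it can underpredict exhaled PCO2 by 5 mm Hg or more. Gas mixing, reopening of collapsed units and fuller emptying probably explain this.

Use that effect to get your match. Once you are satisfied that a pause is safe, switch to 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, with oxygen unchanged. Take the blood, apply a 10-second end-inspiratory hold, and record PCO2 at the end of the first 4-second exhalation. The hold is essential, since longer expiration alone seems to recover only part of the difference. Reject traces showing effort or no plateau, then return to the original settings.

For your typical patient, predict 53–54 mm Hg, with individual limits of roughly ±6.5. Report the mean difference ±1.96 standard deviations for ordinary and post-hold readings, allowing for repeats within patients. These expectations rest on little evidence and are untested in severe ARDS.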